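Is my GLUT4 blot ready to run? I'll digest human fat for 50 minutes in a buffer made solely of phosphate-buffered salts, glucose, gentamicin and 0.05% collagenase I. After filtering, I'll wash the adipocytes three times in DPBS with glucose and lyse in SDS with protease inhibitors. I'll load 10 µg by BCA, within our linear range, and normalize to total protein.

**Best answer:** Whenever you divide by a catch-all signal, ask what else feeds it, because a second source drags the ratio down. In voltage imaging, for instance, sensor glowing inside a cell inflates the reference channel and distorts the estimate of surface voltage.

With adipocytes, the usual second source is BSA from the isolation. It stays through repeated washing, counts as sample and makes expression look low, sometimes adding a false band near GLUT4. But it has to be supplied somewhere, and neither your digest nor your washes contain any.

So yes, go ahead as written. Collect the aqueous phase from beneath the lipid, load your 10 µg, image total protein immediately after transfer and use that as your reference.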